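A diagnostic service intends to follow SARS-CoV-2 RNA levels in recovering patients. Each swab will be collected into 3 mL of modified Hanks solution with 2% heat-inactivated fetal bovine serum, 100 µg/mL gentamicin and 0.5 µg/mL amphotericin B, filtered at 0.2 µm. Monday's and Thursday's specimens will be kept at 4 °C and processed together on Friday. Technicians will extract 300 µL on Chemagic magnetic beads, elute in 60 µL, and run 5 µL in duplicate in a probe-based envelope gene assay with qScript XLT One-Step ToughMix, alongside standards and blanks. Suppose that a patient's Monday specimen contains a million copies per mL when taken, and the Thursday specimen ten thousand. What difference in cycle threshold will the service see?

Monday's specimen waits four days before extraction, while Thursday's waits only one. Any RNA loss in storage would therefore fall more heavily on the stronger specimen and narrow the gap between them.

The loss would have to be substantial to matter, since halving the RNA shifts the threshold by only one cycle. Much of the viral RNA is sheltered within particles or cellular material, and a buffered, protein-containing medium with antimicrobials at 4 °C preserves it well over a few days. The assay also needs only a short intact stretch of RNA, so declining infectivity is irrelevant. Three extra days should cost a fraction of a cycle at most, which is comparable to ordinary assay variation.

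Each reaction receives 5 µL of a 60 µL eluate made from 300 µL, equivalent to 25 µL of specimen. Assuming full recovery, that is about 25,000 copies for Monday and 250 for Thursday. Both are comfortably measurable, and a similar proportional extraction loss in each leaves their ratio unchanged.

At close to 100% amplification efficiency, a hundredfold difference corresponds to log₂(100), or 6.64 cycles. At 90% efficiency it would be about 7.2. The service should see Thursday's specimen cross the threshold roughly 6.6 to 7 cycles later than Monday's, correctly reflecting a hundredfold fall in viral RNA.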